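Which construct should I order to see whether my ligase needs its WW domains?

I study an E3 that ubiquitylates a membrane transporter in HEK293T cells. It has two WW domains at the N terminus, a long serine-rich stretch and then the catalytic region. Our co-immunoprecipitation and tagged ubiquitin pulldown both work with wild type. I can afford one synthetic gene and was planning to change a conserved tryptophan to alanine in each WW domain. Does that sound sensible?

Spend the money on a deletion of both WW domains that keeps the entire serine-rich stretch. Find the end of the second fold in the annotation or a structure prediction, cut there, and leave everything else alone.

Your double substitution leaves two potentially damaged domains attached. They could misfold or get in the way, disabling a ligase that would manage perfectly well without them. Keeping only the catalytic region can give the same false impression, because the linker may contribute to binding.

Run both assays on the deletion alongside wild type, empty vector and a catalytically inactive ligase, since endogenous enzymes add background. If binding and ubiquitylation survive at similar expression, the domains are dispensable under those conditions, even if a point mutant later fails. If either disappears, try another boundary and check folding or self-ubiquitylation before claiming a requirement.

The evidence for misleading substitutions is limited and mostly qualitative, so yours might behave well. You can compare the two designs when funds allow. For later questions about the binding pocket, choose exposed contact residues.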